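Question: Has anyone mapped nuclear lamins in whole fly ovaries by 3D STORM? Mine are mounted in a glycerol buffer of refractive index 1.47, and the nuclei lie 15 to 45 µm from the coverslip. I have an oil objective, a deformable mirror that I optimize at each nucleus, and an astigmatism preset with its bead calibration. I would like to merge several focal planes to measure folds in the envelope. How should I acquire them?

Best answer: The standard routine is to correct and then load the preset, but that can leave you with flattened slabs that will not join. Even in glycerol, spherical aberration builds with depth, and the higher orders your mirror leaves behind make spots rounder. A fresh calibration only describes this weaker signal. Raise the astigmatism with depth so that your original curve still applies.

Take your bead curve of width difference, wx − wy, against z as the target. Simulate the point spread function from 15 to 45 µm using your numerical aperture and both refractive indices. Refocus and subtract only the modes you correct, keeping the rest. Add trial astigmatism amplitudes, fit the spots with your usual software, and tabulate the best match at each depth.

At each nucleus, measure depth, optimize the mirror and add the tabulated amplitude. Confirm that spots stretch in perpendicular directions above and below focus. Then record overlapping planes and correct drift and focal shift. The same folds should coincide in neighbouring planes before you merge them.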